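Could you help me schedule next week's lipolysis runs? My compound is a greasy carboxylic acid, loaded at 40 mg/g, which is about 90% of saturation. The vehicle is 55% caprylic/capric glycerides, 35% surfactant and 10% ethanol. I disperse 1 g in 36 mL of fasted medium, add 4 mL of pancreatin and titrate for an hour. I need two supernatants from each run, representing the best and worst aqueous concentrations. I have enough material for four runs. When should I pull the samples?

Plan on taking the best case just before the pancreatin goes in and the worst case about 5 minutes later.

You might expect the oil to withhold drug until it is digested, but fine droplets survive a benchtop spin and their drug is assayed as aqueous. Once digestion starts, much of that drug can sink as dense oil and precipitate. It may then return far enough that a 60-minute sample barely shows the loss.

1. Use your first run as a pilot, with the intended loading and enzyme activity. Take small samples during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion. Add an earlier one if you need the exact minimum. This timing rests on one acid and its salts, so your compound may differ.
2. In the other three runs, collect the high sample at the very end of dispersion.
3. Collect the low sample at the pilot's lowest point, or at 5 minutes if the pilot is unusable. Have lipase inhibitor waiting in the tube, because continued digestion will change the sample quickly.
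4. Reserve some of each sample unspun. Centrifuge the remainder identically, for example at 9,800 g and 37 °C for 15 minutes. Keep your tip away from the drug-rich oil just above the pellet.
5. Assay both portions and calculate percent aqueous as 100 × aqueous concentration / total concentration. Allow for dilution by your 4 mL of enzyme and the titrant. If you later compare different loadings, use absolute concentrations.
6. Check that the high sample is near the total and the low one is well below it. If they are not, return to the time course, since relabelling tubes cannot recover an extreme you missed.

These values include drug in droplets and micelles, so they need not predict free concentration or membrane flux.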